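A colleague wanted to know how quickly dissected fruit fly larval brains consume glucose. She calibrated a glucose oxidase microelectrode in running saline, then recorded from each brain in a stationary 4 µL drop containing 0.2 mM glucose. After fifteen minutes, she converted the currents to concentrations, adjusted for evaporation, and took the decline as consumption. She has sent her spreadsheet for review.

The conversion needs a control before these rates can be used. The current comes from enzyme-generated hydrogen peroxide. Once saline stops running, leftover peroxide may rival the glucose signal, making an active brain look nearly idle.

She should repeat her conditions with an enzyme-free, hydrogel-coated electrode alongside the sensor and with some drops lacking brains. Her spreadsheet is reasonable if that electrode stays comparatively quiet and the empty drops give the expected glucose, as happens on some instruments.

A substantial peroxide signal calls for hours of recording, bracketed by calibrations. She should obtain the clearance constant kP from a still, peroxide-only drop, then fit I·V/V0 = a·exp(−kP·t) + c·exp(−kt). Here I is current above background and V/V0 is the remaining volume fraction. The exponent k describes glucose depletion. Subtracting the sensor's own consumption leaves the brain's rate constant. For thin coatings, that deduction is roughly the calibration slope divided by both Faraday's constant and V0.

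Because the approach is unproven in brains, she should also assay recovered saline for glucose.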